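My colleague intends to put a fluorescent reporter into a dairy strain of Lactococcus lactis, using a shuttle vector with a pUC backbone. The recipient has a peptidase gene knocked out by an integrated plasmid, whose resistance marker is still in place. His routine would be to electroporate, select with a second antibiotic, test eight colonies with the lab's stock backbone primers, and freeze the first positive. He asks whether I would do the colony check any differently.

I would, starting with a PCR on the untransformed recipient. In any organism, primers that amplify the chromosome cannot prove transformation. Some Bacillus subtilis hosts built by plasmid integration are known to retain E. coli vector DNA around a chromosomal marker, so they give a backbone band without receiving anything. For this Lactococcus strain that is a risk to check, and I would check it as follows.

1. Get the map of the knockout plasmid and compare it with the reporter vector. Look at the resistance genes, especially the one used for selection, and at the E. coli origin.

2. Run the stock primers on untransformed cells, alongside purified vector and a water blank. If the host gives a band and the blank is clean, replace the primers. A pair within the reporter is a sensible choice, once it passes the same test.

3. Screen the resistant colonies. A reporter band shows that the gene is present, but not where it resides. Shared sequence may allow the vector to recombine into the chromosome, giving resistance without free plasmid. How often that would happen here is unknown.

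4. If there is shared sequence, or the records cannot exclude it, miniprep several positives. Weaken the cell wall first. For B. subtilis, 1 mg/ml lysozyme in resuspension buffer for 30 minutes at 37 °C works. Lactococcus may need different conditions, so include a strain known to carry a plasmid.

5. Run each prep uncut and digested beside the original vector. Look for free plasmid and every expected fragment, using a prep of the recipient to identify any native plasmids. Allow a day or two. A correct pattern does not exclude an additional integrated copy.

If host and vector prove to share no substantial sequence, his selection and PCR are enough. Otherwise, he should freeze only a clone that yields the intact free plasmid.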